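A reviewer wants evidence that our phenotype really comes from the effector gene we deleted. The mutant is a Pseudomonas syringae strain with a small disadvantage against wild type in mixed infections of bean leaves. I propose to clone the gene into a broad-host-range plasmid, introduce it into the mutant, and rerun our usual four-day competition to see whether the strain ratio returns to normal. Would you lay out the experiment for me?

The most important change is to run the competition for 14 days. In bean leaves, plasmid rescue of subtle effector mutants shows up later than their defect. Expect none that you can detect on day 4, partial rescue at most on day 7, and recovery of much or all of the deficit on day 14. Your usual schedule would make a working construct look like a failure and invite needless worries about polarity or a second mutation.

1. Clone the gene with its native promoter and ribosome-binding site into a medium-copy vector. The delay occurs even with this arrangement. Don't try to hurry things with a strong overexpression plasmid, since those reduce even wild-type growth in leaves.

2. Introduce the construct and the empty vector into separate cultures of the mutant.

3. Mix each resulting strain 1:1 with wild type at 5×10^4 cfu/ml in 10 mM MgCl2. Plate both inocula to measure the starting ratios.

4. Infiltrate 200 µl per leaf, preparing three replicates for each mixture at each of three harvests.

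5. On days 4, 7 and 14, homogenize five 10-mm discs per replicate in 1 ml of 10 mM MgCl2. Plate dilutions with and without selection for the mutant, and obtain the wild-type count by subtraction.

6. Calculate the competitive index as the output mutant-to-wild-type ratio divided by the input ratio.

7. Repeat the experiment, then compare the two strains' indices within each harvest. A late index near 1 is insufficient alone, because a mutant's defect can become undetectable without the gene being restored.

Late rescue does not demonstrate that the early defect was repaired, so state the harvest day in your reply. Give the reviewer day 4 as evidence of the defect, and claim complementation when the day 14 index is significantly higher with the gene than with the empty vector.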